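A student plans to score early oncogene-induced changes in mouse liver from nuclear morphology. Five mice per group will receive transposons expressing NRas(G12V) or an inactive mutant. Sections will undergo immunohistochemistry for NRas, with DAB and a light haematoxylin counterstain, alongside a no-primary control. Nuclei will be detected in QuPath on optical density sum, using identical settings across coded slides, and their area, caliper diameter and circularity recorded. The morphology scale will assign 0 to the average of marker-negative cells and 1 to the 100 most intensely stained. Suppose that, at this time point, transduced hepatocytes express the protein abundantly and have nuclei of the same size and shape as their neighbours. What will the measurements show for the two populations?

Let's follow what QuPath sees. Optical density sum combines absorbance from both stains, so brown DAB counts as nuclear signal just as haematoxylin does. In negative cells, we have a pale blue nucleus against nearly clear cytoplasm. In transduced cells, abundant NRas puts dense DAB on membranes and through the cytoplasm, around and over that nucleus.

Is that enough to move the outline? With a light counterstain, the DAB can easily match or exceed the nuclear signal. We should expect boundaries to spread into cytoplasm, with some merged, fragmented or missed detections. Identical settings and coded slides preserve this bias, and the no-primary control has no specific DAB to reveal it. Worse, we anchor the scale to the 100 darkest cells, where distortion is greatest.

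So we will most likely measure positive nuclei as larger in area and caliper diameter, and less circular, scoring towards 1 while their neighbours average 0, despite identical true morphology. The inactive mutant should show the same artefact if it stains equally strongly.

We should segment on a signal independent of the marker, ideally DAPI with NRas immunofluorescence. Deconvolved haematoxylin may help, but heavy DAB separates imperfectly, so we would need to check those outlines manually.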